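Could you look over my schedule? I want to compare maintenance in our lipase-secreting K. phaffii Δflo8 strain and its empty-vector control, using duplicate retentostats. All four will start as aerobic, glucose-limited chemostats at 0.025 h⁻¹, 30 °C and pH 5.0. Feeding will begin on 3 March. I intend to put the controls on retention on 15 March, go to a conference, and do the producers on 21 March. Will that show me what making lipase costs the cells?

Switch all four on 15 March, after about 12 chemostat days, once you have confirmed steady state. Your producers would otherwise wait 18 days. In secreting Δflo8 K. phaffii at your dilution rate, that longer hold nearly doubles subsequent maintenance and lowers viability and biomass yield, even though both dates are past five volume changes. You could mistake the delay for the cost of lipase. Moving everything to 21 March could leave all four with high maintenance. If you can manage only two changeovers before leaving, start the producers' feed on 9 March and switch them on the 21st.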